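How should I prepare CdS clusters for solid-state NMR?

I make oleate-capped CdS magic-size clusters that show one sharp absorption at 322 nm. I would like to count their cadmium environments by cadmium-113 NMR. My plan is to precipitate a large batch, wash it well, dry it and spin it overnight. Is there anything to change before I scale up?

Best answer: Remake them with phenylacetic acid replacing oleic acid in the cadmium precursor. Washing can turn some oleate clusters into ordinary quantum dots, whose cadmium sites would enter your count. Support for phenylacetate is qualitative and varies between labs, so check absorption before washing, after drying and after NMR for shifts or new longer-wavelength absorption.

Also control temperature during drying, storage and acquisition, allowing for heating from spinning. Even powders can switch to the 311 nm isomer at 15 °C and return to 322 nm at 50 °C.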